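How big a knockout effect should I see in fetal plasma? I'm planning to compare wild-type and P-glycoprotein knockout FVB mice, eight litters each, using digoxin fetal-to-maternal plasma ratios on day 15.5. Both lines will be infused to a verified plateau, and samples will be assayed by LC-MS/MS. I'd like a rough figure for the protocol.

Best answer: Sampling time is the usual worry, but your verified plateau takes care of that.

I'd ask instead whether this tissue offers a way around the transporter. When a compound can already avoid a barrier, removing the barrier makes little difference.

In mouse placenta, P-glycoprotein occupies a membrane between two syncytial layers, whose cytoplasms connect through gap junctions. Narrow, poorly membrane-permeable digoxin appears to use that connection. Knockout raises its brain ratio roughly fortyfold, but expect only about 1.4-fold in fetal plasma, which may vanish into the scatter. You could wrongly decide that the placenta has hardly any working pump.

Switch to paclitaxel, which is lipophilic and probably too wide for the junctions. At your gestational age, expect about threefold. Try 3 µg/h subcutaneously for 48 hours, and aim to quantify 0.2 ng/mL, since wild-type fetal concentrations are only 1–3% of maternal. Paclitaxel binds differently in the two plasmas, so measure both unbound fractions by equilibrium dialysis for each genotype, and compare unbound ratios.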